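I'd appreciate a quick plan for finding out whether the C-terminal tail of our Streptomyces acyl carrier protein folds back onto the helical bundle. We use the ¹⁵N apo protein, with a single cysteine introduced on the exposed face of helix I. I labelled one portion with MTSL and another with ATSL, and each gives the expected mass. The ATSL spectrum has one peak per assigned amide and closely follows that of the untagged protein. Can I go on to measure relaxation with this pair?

Yes, use the ATSL sample as your diamagnetic reference. The time to worry is when the label rides on a flexible phosphopantetheine arm, where ATSL can restrict motion and create two long-lived states with doubled peaks. That calls for reducing the MTSL sample with ascorbate instead. Your apo protein has no arm, its label is on an ordinary surface cysteine, and your overlay already shows a well-behaved reference.

1. Remove any remaining free label, and match the samples in buffer, pH, concentration and temperature. Keep both free of DTT and TCEP, which cleave the linkage.
2. Record HSQCs and amide proton R₂ series with identical settings. Delays of about 0, 8, 16 and 24 ms are a reasonable start, though slowly relaxing tail residues may need longer ones.
3. Fit the decays and plot Γ₂ = R₂(MTSL) − R₂(ATSL) against residue number.

A run of elevated values in the tail, beyond what a freely moving chain would give, supports its folding back towards helix I. Where a peak disappears entirely, conclude only that the amide comes within roughly 10 Å of the label some of the time.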